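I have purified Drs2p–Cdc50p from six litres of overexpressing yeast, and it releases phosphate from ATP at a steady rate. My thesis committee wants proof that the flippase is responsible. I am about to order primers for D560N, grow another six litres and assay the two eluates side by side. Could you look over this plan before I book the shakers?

Your phosphate signal comes from the flippase plus any ATPase purified with it, so the control needs a comparable yield. D560N sharply lowers expression of both Drs2p and Cdc50p. Six litres would give little complex and less of any contaminant bound to it, making lost activity ambiguous. Order primers for E342Q too, and use it as your control. It blocks dephosphorylation, retains Cdc50p and purifies at wild-type levels. The size of the D560N shortfall is not established, so before booking, blot equal membrane protein from small mutant and wild-type cultures for both subunits.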